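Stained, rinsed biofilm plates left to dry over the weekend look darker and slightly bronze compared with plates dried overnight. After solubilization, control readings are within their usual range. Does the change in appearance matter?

No, it shouldn't matter. Crystal violet naturally takes on a bronze or greenish metallic sheen when thoroughly dry, and the deposit can look darker too. Extra drying doesn't add any dye, and the sheen disappears once it dissolves. Stained plates are routinely left dry for days before reading, and your normal control values are good evidence that these ones are fine, so use the data.

The only practical difference is that very dry stain can take longer to dissolve, particularly in wells with heavy biofilm. Glance at the darkest wells for a remaining ring or flecks. If you see any, give the whole plate another 10 to 15 minutes in solvent, covered and gently shaking, then mix and reread.

For future runs, either drying time is fine. Store the plates away from light and dust, and dry any that you plan to compare directly for about the same time.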